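A worm geneticist naturally assumes that identically seeded plates offer identical meals. Yet at high doses, auxin from ethanol stocks, used to destroy tagged proteins, supports poorer growth of the worms' bacterial food than a water-dissolved salt does. The reason is unknown, but hunger may pass for an effect of protein loss.

A biochemist tracing lipid synthesis in fibroblasts may likewise cut glucose to avoid diluting labelled galactose. The cells still have sugar, but reportedly make much less labelled lipid, probably because they need glucose for energy and building blocks. Both workers take the presence of some food as proof of enough.

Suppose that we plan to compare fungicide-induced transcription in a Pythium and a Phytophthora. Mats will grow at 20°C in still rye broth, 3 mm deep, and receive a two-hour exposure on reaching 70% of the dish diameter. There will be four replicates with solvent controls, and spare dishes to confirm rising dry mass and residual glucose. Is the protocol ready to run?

Here too, adequate feeding is inferred from indirect signs, so a shortage could be credited to the treatment. Glucose, like the fibroblasts' galactose, reassures us while something else is lacking. Free amino acids correspond to the unexamined bacterial lawn, except that the mats create the shortage themselves, so inspecting the starting medium won't reveal it. An apparent species difference in fungicide response could really be a difference in starvation.

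The protocol needs staging by the amino acids left in the broth. About half can be gone at 20% surface coverage, and mass keeps rising after they run out. Since 70% of the diameter means 49% coverage, the planned exposure is probably too late.

Pilot each species from 10% to 80% coverage, assaying filtered, deproteinized broth against an uninoculated reference. Time the exposure so that about half or more remains at harvest, trying 45% of the diameter first. Then assay every experimental dish, and confirm similar residual concentrations before sequencing.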